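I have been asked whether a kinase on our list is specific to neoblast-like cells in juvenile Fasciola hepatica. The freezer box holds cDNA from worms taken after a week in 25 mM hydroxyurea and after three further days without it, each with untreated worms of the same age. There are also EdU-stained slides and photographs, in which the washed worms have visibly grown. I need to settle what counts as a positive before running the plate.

Fluke can resume growing after this exposure while their dividing cells remain scarce. My photographs therefore give me no reason to expect a neoblast transcript back by day ten. I will express the kinase, nanos and EdU counts as treated divided by untreated at each age. If all three drop and remain low, the kinase advances to in situ confirmation. Failed recovery is only sparsely documented, so I will count the slides first. A rebound becomes a requirement only under a regimen that demonstrably lets labelling recover.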